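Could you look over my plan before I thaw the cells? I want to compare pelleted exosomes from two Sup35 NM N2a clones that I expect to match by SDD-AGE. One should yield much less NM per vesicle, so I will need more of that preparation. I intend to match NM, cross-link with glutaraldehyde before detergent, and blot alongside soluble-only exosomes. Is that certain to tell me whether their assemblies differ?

It is the right approach and can expose marked differences that SDD-AGE hides, but a difference on that first blot won't be conclusive. Your low-yield clone will bring extra protein, which may use up glutaraldehyde and leave more monomer and short ladders.

1. Combine 10 µL of exosomes with 5 µL of 0.015% glutaraldehyde for 0.005% final. After 15 minutes at 37°C, add 1 µL of 1 M Tris-HCl, pH 8. Run SDS-PAGE, blot and compare qualitatively.
2. Keep your soluble-only exosomes on every blot. They give a diffuse smear that lysate doesn't, so don't count smearing alone as aggregation.
3. Measure total protein, which can be about sixfold unequal after matching NM. Make up the shortfall with NM-free vesicles, then repeat at the standard dose and at one dose on either side.
4. Cross-link sonicated aliquots too, as topping up leaves packing unchanged. Distinct NM bands withstand this treatment.

If the lanes become alike at equal total protein, treat the original gap as a matter of cross-linking efficiency. If they stay different throughout, proceed on the basis that the assembly states differ.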